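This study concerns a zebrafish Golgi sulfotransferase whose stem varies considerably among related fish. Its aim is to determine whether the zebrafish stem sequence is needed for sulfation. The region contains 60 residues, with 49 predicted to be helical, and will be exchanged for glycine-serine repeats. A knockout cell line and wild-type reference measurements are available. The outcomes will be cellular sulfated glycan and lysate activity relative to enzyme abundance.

The customary analysis compares wild type with one linker of equal residue count, but this confounds sequence with geometry. A flexible chain can extend much farther than the helix it replaces, and may lose activity that a linker about half as long retains. Adding only a minimal linker does not solve the problem, because both extremes can fail.

We will therefore test 4, 32 and 60 residues in parallel with wild type. The intermediate is calculated as (1.5 × 49 ÷ 3.5) + 11, which converts the helical portion into extended residues and adds the remainder. This rule approximates maximum reach only and is not an established optimum.

The primary comparison will be between wild type and the best-performing replacement. Full restoration of normalized activity and cellular product at any length will mean that the sequence is not required for sulfation under our conditions. Poor results at other lengths will not overturn that finding. If no construct rescues, we will add lengths flanking the best and examine endoplasmic reticulum and Golgi localization before interpreting the loss. Conclusions will apply only to the expression level tested, and will not extend to stability or assembly.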